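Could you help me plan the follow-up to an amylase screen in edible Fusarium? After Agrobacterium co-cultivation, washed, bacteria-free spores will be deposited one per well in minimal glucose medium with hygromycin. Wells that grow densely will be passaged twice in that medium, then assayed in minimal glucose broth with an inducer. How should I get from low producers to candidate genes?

Minimal-medium selection followed by an output screen makes me ask who else is present during selection. On ordinary transformation plates, leftover hyphae and bacteria may feed mutants that can't make some nutrient. Those strains then starve in the assay and accumulate among the low producers.

That route requires a neighbour to provide the food, and your wells contain none. Each culture starts from one washed spore, whose reserves couldn't support dense growth through repeated passages. Your strains will have shown that they can feed themselves, so you need no separate search for auxotrophs.

Follow the standard route. Repeat the assay in independent cultures alongside the parent, rank the reproducible hits, and sequence the DNA flanking their insertions. Then confirm the best candidates by complementation or independent deletion.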